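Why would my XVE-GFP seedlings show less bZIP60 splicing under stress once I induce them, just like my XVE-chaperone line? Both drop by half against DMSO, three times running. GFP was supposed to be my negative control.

My best bet is the estradiol itself, which can lower spliced bZIP60 and BiP3 in Arabidopsis with no XVE construct. That applies to stress from the metabolite MEcPP and may not hold for yours, so check it. Activated XVE can also have off-target effects, and heavy transgene expression could compete with secretory protein synthesis, easing the load on the ER. Your control has done its job: for now, you can't credit the drop to the chaperone.

Run wild type (or your parental line), empty-vector XVE and XVE-GFP with estradiol or matched DMSO, each with and without stress. If space is short, drop the unstressed groups first.

1. If wild type also drops, it's the estradiol treatment. Make fresh stock, match solvent and handling exactly, and titrate from 0.1 to 5 µM to find the lowest effective dose. Apply it after germination, as briefly as induction allows.
2. If both transgenics drop but wild type doesn't, it's XVE activity. Shorten the induction or choose lines with less XVE.
3. If only GFP drops, it's probably expression load. Use moderately expressing lines, and check whether your GFP is ER-targeted, since that could pre-adapt the ER. Raised BiP3 before stress would support this.

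Measure spliced and unspliced bZIP60 against two reference genes, because less transcript can look like less splicing. Take an early and a late time point too, in case the peak has shifted.

Credit the chaperone only with a drop beyond that of controls run alongside it, tested as the genotype × estradiol interaction on log2 expression. If no dose separates the chaperone from GFP, switch to constitutive lines or a dexamethasone system with its own control.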